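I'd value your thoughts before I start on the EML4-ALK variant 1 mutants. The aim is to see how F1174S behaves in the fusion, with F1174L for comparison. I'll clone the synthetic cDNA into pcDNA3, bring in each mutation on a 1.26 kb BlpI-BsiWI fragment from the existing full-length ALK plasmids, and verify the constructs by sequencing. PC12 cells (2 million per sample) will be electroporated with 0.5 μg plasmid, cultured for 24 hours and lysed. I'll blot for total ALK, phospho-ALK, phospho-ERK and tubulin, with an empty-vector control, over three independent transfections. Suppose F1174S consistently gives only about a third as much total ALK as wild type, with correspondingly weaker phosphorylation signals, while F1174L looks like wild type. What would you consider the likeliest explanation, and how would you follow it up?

Swapping a restriction fragment puts each mutation into the same parent plasmid, so the promoter, start codon and EML4 portion are shared. The total ALK band then reflects how fast that protein is made and removed. Variant 1 is already a precarious protein: its breakpoint cuts through a folded EML4 domain, leaving it heavily dependent on HSP90.

Could the cloning have introduced something else that lowers expression? The plausible places are the transferred fragment and its junctions, and your sequencing covers those. The backbone isn't being copied by PCR, so a new mutation there is very unlikely, and F1174L comes through the same route looking normal. I'd attribute the difference to F1174S.

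The likeliest explanation is that serine makes the fusion fold less well and turn over faster. F1174 sits in a hydrophobic cluster at the end of the αC helix. Leucine preserves much of that packing, whereas small, polar serine leaves a gap. That can favour activation in the full-length receptor yet be costly in an already unstable fusion. Since phosphorylation falls in step with total ALK, you would have less kinase, with no evidence that each molecule is less active. I'd quantify phospho-ALK relative to total ALK within the blot's linear range.

To follow up, I'd run a cycloheximide chase on all three proteins over roughly 0–8 hours, normalising each to its own starting level. A shorter F1174S half-life, alongside similar mRNA levels by RT-qPCR on DNase-treated samples, would support faster degradation. Then I'd see whether a few hours of MG132 restores it, and blot the lysis pellet to see whether misfolded protein is becoming insoluble. Finally, greater sensitivity to an HSP90 inhibitor would tie the loss to folding. The chase is the most direct test, so I'd start there.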